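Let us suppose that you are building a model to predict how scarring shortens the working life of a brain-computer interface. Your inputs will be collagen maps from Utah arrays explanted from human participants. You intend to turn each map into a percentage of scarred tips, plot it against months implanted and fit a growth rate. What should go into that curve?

Before you fit anything, ask whether the collagen grew at all. An array can emerge from human cortex at about six months wearing pia that was there on the day of surgery. Score that as new scar, and your rate partly describes ordinary anatomy.

Collagen brightness won't sort this out, because both tissues have it. Use the blood vessels as a fingerprint. Follow them through second-harmonic images of the uncleaned array, and place your drawing, with the electrode grid, on the photograph of the cortex before implantation. If the routes agree, pia is present, although scar may be mixed in.

Next, open the recordings from that patch. You may be tempted to drop those electrodes as never having gone in, but a history of large spikes argues otherwise.

And what about an array near three years, thick with cellular tissue and showing no clear vessels? Fibrosis is plausible, yet pia is still possible. So plot two categories, pia-containing and origin undetermined, and call your curve tissue coverage. Do not feed it into the lifetime model as a scar growth rate.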